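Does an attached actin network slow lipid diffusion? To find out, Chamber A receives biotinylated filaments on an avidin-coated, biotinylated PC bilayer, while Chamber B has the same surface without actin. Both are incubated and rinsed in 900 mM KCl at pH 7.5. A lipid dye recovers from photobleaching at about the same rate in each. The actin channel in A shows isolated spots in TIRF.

**1. Can you conclude that the network has no effect?**

No, because there is probably no network. The spots may be filaments anchored at one point, which widefield would show swaying. Salt screens the attraction that brings negative actin to positive avidin, so biotin rarely gets the chance to bind.

**2. How should the comparison be repeated?**

Load at 50 mM KCl. Add 10–100 nM actin through a cut tip every ten minutes until coverage plateaus, then rinse with five to ten chamber volumes of that buffer. Confirm dense, stationary lines before bleaching, and measure both chambers in the same buffer. If high salt is required, choose neutravidin, which tolerates either condition, or native streptavidin, which needs its repulsion of actin screened.

**3. Would slower recovery then implicate biotin anchors?**

It would not by itself, since avidin can also hold actin electrostatically. Include biotin-blocked avidin, and change to neutravidin if it retains many filaments. The salt pairings are largely qualitative, so verify coverage and specificity in your measurement buffer.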